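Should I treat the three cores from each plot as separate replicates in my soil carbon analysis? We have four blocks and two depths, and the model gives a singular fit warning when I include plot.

No. Assuming treatments were applied to whole plots, the plot is your replicate and the three cores are subsamples. Counting them separately would overstate your degrees of freedom and can make p values too small. I'd average the cores to one value per plot and depth, which loses essentially nothing for the treatment test in a balanced design. For carbon stocks, calculate each core's stock before averaging.

Then fit carbon ~ treatment * depth + block + (1 | plot), using lmerTest with Kenward-Roger degrees of freedom. Block goes in as a fixed effect because four levels give a poor variance estimate, while plot stays random because its two depths are related. Log-transform carbon if the spread grows with the mean, as it often does between topsoil and subsoil.

The singular warning usually means a variance has been estimated as zero, which is common with few plots and noisy cores. It doesn't make the cores independent. Run VarCorr on the model to see which term is responsible. If it's block, making it fixed solves the problem, and if you have a random slope for depth, remove it. Also check that every plot has a unique ID, since labels repeated across blocks get pooled as one plot. If plot variance is still zero after that, you can keep the term and report it, as the fixed effect estimates remain usable.

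The simplest fallback is to analyse the plot means for each depth separately with carbon ~ block + treatment. To test whether the treatment effect changes with depth, run that same model on each plot's difference between depths. Neither needs random effects. Keeping individual cores is mainly worthwhile if their numbers are uneven or you want within-plot variability, in which case add random terms for core and for plot by depth.

As a final check, the treatment test should have about 3 denominator degrees of freedom with two treatments, or 6 with three. If you see dozens, cores are still being counted as replicates.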